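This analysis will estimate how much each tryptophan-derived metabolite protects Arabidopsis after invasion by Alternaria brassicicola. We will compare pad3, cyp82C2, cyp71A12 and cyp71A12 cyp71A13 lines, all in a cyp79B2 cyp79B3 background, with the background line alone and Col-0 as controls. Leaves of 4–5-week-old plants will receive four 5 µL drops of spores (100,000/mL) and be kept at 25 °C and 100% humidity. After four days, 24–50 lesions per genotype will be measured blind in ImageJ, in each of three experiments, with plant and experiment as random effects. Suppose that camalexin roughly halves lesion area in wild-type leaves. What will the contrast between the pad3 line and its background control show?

Comparing a knockout with its parent normally reveals a metabolite's contribution, but that logic comes from wild-type backgrounds, where the parent makes the compound and the mutant does not. I need to check whether this parent makes it. CYP79B2 and CYP79B3 convert tryptophan to indole-3-acetaldoxime, the precursor of camalexin, indole glucosinolates and the indole carbonyl nitriles. PAD3 acts at the end of the camalexin branch. The double mutant therefore already lacks camalexin, and removing PAD3 disables an enzyme with essentially no substrate.

Could another source of precursor, or a separate PAD3 function, rescue the comparison? A bypass would have to restore enough camalexin to restrain the fungus, whereas this background makes essentially none. An independent function large enough to change lesion area also seems unlikely. The same upstream block undermines the cyp82C2, cyp71A12 and cyp71A12 cyp71A13 comparisons.

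I therefore expect the pad3 line and its background control to have about equal lesions, with an area ratio near one, and both to be much more susceptible than Col-0. That would say nothing against camalexin's twofold protection in wild type. To measure it, I would compare a pad3 single mutant with Col-0, where the supposition predicts roughly doubled lesions. I would put the other branch mutations in Col-0 too, combining them with pad3 to expose contributions masked by camalexin and remembering that cyp71A12 cyp71A13 affects several products. I would keep cyp79B2 cyp79B3 as the reference for losing the whole pathway.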